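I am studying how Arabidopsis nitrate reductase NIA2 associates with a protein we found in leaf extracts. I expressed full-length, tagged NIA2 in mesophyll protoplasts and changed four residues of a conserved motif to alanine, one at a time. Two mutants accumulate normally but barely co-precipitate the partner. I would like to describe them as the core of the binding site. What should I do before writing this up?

A co-precipitation band reflects both the bait's binding surface and the state in which the cell has left that bait. Before you lyse the protoplasts, kinases and phosphatases have been working on each variant for hours. A substitution can increase phosphorylation at a distant inhibitory site and lose the partner that way, with no change in abundance. NIA2 has such a site at S534, where phosphorylation recruits inhibitory 14-3-3 proteins. Whether this affects your partner is unknown, as is how often mutants behave this way, so test it directly.

1. Confirm the position of S534 in your construct before ordering primers.

2. Assemble ten constructs: wild type, S534A, the four single mutants, and each of those combined with S534A. These pairs will tell you more than replacing the whole motif would.

3. Transfect them into one batch of protoplasts. Keep lighting and harvest time identical, since both influence this enzyme's phosphorylation, and lyse with phosphatase inhibitors.

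4. Probe the precipitates for NIA2, the partner and phospho-S534. The S534A lane is the negative control for the site-specific antibody.

5. Divide the partner and phosphorylation signals by precipitated NIA2. Judge singles against wild type and doubles against S534A, which may bind more on its own.

6. Classify each residue. If phosphorylation rises and the double regains binding, the residue probably acts through regulation and is not essential for the interaction. Partial recovery allows both roles. Failure on both backgrounds fits a contact, but you must still exclude misfolding.

7. Try another partner to assess selectivity, and assay nitrate reduction separately, since activity and binding need not agree.

Reserve your description of a binding core for folded mutants that still fail when S534 cannot be phosphorylated. Even if both of yours recover, other residues in the motif may still contribute.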